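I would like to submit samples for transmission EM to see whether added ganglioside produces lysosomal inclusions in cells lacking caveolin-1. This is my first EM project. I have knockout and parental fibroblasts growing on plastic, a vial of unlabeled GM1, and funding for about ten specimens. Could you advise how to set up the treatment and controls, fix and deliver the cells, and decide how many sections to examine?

I would use eight specimens: parental and knockout cells, each with vehicle or GM1, in two independent experiments. Keep two in reserve for repeats. The untreated knockout is essential because it may already contain inclusions.

- Start with 5 µM GM1 and 0.2% albumin, present continuously for 3 hours at 37 °C. Caveolae bud slowly, so missorting takes hours of lipid excess and a brief pulse can look normal. Use identical low-serum medium and albumin throughout, since serum reduces uptake.
- The effect is not consistent between labs, so first check toxicity and inclusions in your lines with LysoTracker and 0.5 µM Nile red, which saves EM money. If the lines look alike, vary dose (10 to 100 µM) and time (up to 48 hours) separately.
- Grow one 60 mm dish per specimen to about 80% confluence.
- Replace the medium with room-temperature 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M cacodylate, pH 7.4, for one hour in a fume hood. Confirm the recipe with us beforehand, and do not trypsinize.
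- Deliver the dishes coded, sealed and covered in buffer at 4 °C, ideally by the next day. Never let them dry or freeze. Request osmium postfixation to preserve lipid lamellae. Pelleting suits counting, while flat embedding better preserves cell orientation.

Examine about 20 to 30 systematically sampled cell profiles per specimen, across two or three well-separated sections so that you avoid recounting cells. Score multilamellar inclusions per cytoplasmic area blind, and ask whether GM1 increases them more in the knockout.

Two experiments make a pilot, so budget for at least a third before testing significance. LAMP1 immunofluorescence on parallel coverslips would help support a lysosomal origin.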